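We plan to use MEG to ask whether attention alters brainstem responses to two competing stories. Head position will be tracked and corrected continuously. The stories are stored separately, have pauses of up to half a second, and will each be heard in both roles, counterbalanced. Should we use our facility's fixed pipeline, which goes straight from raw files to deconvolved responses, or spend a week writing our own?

Head movement is the obvious concern, but your continuous correction addresses it. I'd look harder at the fact that your sensors will pick up a weak, fast source alongside a strong, slow one that depends on the task. Deconvolution can spread the stronger signal into the weaker one's time window.

In scalp EEG, even 500 ms pauses evoke attention-dependent cortical offset and onset responses. These become a slow shift across zero lag that can pass for brainstem modulation. MEG favours cortex over deep sources, so I suspect the same risk, though I can't give its size or direction.

Write your own, so that you can edit the signal before deconvolving. Keep the identical stories in both roles. Average around pauses of different lengths to find which evoke responses, then zero the recording during those pauses in either story, preserving the timing. Use that one masked recording for both fits. Plot long negative lags with and without masking: any early separation should disappear before you compare peaks.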